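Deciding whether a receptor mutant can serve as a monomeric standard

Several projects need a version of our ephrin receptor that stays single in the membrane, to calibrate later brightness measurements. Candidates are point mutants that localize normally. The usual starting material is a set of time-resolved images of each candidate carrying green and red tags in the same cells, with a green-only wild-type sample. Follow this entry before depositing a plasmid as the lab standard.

1. Prepare a donor-only sample of every candidate and wild type in each session, beside the matching donor-plus-acceptor sample. This step matters most. A mutation far from the tag can lengthen its baseline enough to cancel the apparent FRET, so choosing the candidate closest to green-only wild type can select an associating protein and spoil every later calibration.

2. Compare these baselines in the same compartment with unchanged settings, because such shifts are poorly understood and cannot be predicted. For a difference exceeding replicate scatter, confirm the construct and measure its emission spectrum. Altered emission requires another look at crosstalk, detection corrections and the Förster radius.

3. Work out E = 1 − τDA/τD, where τDA and τD are the candidate's own amplitude-weighted lifetimes with and without acceptor. This separates quenching from baseline differences. Treat negative efficiency as a warning of a mismatched reference.

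4. Vary donor to acceptor from 1:1 to 1:40 at low surface density, and measure what the cells express. Include a non-interacting membrane control, since crowding gives even monomers some FRET. A suitable candidate should track this control.

5. Examine remaining transfer using pooled membrane photons, because cell averages cannot resolve it. Form ε(t) = fDA(t)/fD(t) from the candidate's own normalized decays. Fit (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), including the instrument response and only as many components as the residuals justify. The xᵢ are active donor fractions, the kᵢ are transfer rates, and the plateau estimates donors showing no detectable transfer.

6. Graph active-donor efficiency, Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, against acceptor fraction. Steady efficiency with an increasing active fraction points to dimers. Climbing efficiency suggests larger oligomers, provided crowding is excluded. Either disqualifies the candidate, however reduced its overall FRET.

7. Obtain independent support, such as co-immunoprecipitation, before depositing the plasmid, because stoichiometry from these fits depends on the model.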